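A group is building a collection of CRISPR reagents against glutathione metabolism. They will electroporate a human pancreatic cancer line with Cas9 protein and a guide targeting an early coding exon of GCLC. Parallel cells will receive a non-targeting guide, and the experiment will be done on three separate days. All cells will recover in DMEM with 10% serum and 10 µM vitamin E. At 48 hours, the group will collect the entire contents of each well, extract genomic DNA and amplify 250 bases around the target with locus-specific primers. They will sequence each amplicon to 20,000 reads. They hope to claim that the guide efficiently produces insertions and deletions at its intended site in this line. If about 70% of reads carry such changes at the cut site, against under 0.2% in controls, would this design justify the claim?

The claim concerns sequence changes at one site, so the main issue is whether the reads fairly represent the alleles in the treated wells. GCLC is required for glutathione synthesis, so edited cells might sicken and drop out. Would that matter here? Existing enzyme and glutathione take time to run down, and collecting the entire well at 48 hours retains detached cells along with attached ones. Any remaining loss would lower the estimate and could not create a high one. I give the vitamin E no credit for this, since a small amount of experimental work indicates that it can fail to rescue such knockouts. Results vary between laboratories, and a viability check would be needed only before longer culture.

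Polymerase errors and variants already in the line would also appear with the non-targeting guide, yet that control is below 0.2%. Locus-specific primers and changes at the cut site tie the signal to the intended target, while three separate days test reproducibility. Large deletions escape a 250-base amplicon, which makes the percentage approximate without threatening the conclusion.

The group claims neither loss of protein nor viable knockout clones. About 70% edited reads would justify saying that the guide efficiently produces insertions and deletions at its site, and no change to the design is needed.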